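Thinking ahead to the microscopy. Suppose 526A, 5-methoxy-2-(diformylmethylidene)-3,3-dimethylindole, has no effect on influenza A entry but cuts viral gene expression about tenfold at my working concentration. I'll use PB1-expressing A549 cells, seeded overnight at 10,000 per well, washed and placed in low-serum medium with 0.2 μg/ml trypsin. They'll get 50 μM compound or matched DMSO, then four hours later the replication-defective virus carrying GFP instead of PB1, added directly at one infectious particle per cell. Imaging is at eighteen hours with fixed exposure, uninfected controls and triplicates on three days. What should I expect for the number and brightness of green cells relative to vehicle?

Counting green cells works best when each infection is clearly on or off and stays in one cell. Here, a compound acting after entry dims cells, so the count depends on my threshold. These cells also supply PB1, and trypsin is present, so the virus can spread. One infectious particle per cell initially infects about 63% in both arms, but by eighteen hours secondary infection could raise the vehicle count. Both effects favour fewer visible green cells with compound.

I also need a healthy monolayer. Could 50 μM compound in low serum simply kill cells? To mimic a tenfold effect through cell loss, it would have to remove most of them within 22 hours, which would be obvious in brightfield and in the treated uninfected wells. Nothing given suggests that, and a nuclear count would cover smaller losses.

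I expect clearly fewer detectable green cells, with the remaining ones much dimmer, in a similarly dense monolayer. Total background-subtracted GFP should fall roughly tenfold, perhaps more with reduced spread. The count need not fall tenfold, and sensitive imaging may reveal many faint positives, so a lower count would not imply blocked entry.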